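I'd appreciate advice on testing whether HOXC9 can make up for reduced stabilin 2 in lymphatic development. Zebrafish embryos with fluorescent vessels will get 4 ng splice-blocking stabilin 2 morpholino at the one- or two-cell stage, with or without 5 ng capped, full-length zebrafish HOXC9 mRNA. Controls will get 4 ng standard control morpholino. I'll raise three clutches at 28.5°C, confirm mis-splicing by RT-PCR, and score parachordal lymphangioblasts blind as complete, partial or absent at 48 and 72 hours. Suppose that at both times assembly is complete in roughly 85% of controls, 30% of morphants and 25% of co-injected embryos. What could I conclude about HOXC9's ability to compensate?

Rescue by injected mRNA works best for early embryonic events and for proteins tolerated throughout the embryo. It relies on the product lasting until it is needed and doing little harm elsewhere. HOXC9 in lymphatic development is a poor fit on both counts.

The largest problem is dose. HOXC9 is a patterning transcription factor normally confined to particular axial regions, and injection expresses it everywhere from cleavage onward. Such factors are usually given at roughly tens to a few hundred picograms, so 5 ng is ten to a hundred times higher. It is likely to disturb the trunk, somites and vessels on which lymphangioblast assembly depends. Any rescue could be cancelled by defects caused by the mRNA itself, and there is no mRNA-only group to reveal this.

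Timing works against the test as well. Expression peaks early, whereas venous sprouting begins at roughly 32 to 36 hours, when much of the message has decayed. Scoring again at 72 hours helps exclude delay, but does not show that HOXC9 was present when needed.

Finally, if HOXC9 acts by increasing stabilin 2 transcription, the additional transcripts face the same splice blocker. Rescue by that route would depend on how much escapes, which simply confirming mis-splicing does not measure.

The figures would show only that this injection did not restore assembly, with 25% and 30% offering no clear evidence of a difference. They would not show that HOXC9 cannot compensate, because failure is likely at this dose either way. Check that 5 ng is really intended, then titrate roughly 10 to 200 pg, with HOXC9-only and matched control-mRNA groups. Use a dose that leaves trunk anatomy and lymphangioblasts normal, and measure HOXC9 protein and correctly spliced stabilin 2 during sprouting. If no tolerated dose lasts that long, use endothelial or inducible expression.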